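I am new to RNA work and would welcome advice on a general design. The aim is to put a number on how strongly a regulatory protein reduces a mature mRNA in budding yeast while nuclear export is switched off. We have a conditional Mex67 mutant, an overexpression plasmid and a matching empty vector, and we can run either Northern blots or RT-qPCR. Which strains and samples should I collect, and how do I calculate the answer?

An mRNA held in the nucleus can be degraded by the nuclear exosome whether or not your regulator is present. An export mutant alone may therefore give you two nearly empty samples and an underestimate of repression.

Protect the RNA by working in mex67-5 rrp6Δ, with wild type and both single mutants as controls. Grow plasmid and vector transformants selectively at 25°C to early log phase, take baseline samples, and move half to 37°C. Use a vector-only time course to find the earliest harvest at which pre-existing cytoplasmic mRNA has largely cleared while spliced RNA remains plentiful. An hour is a first guess, and prolonged heat can erase the signal.

Measure spliced and unspliced forms separately against SCR1. With S as normalised spliced RNA, repression equals 1 − S(plasmid)/S(vector) under identical conditions. Compare that with baseline.

This has not worked uniformly across labs, so confirm nuclear retention by in situ hybridisation, recovery of the target upon deleting RRP6, and its reduction by the regulator. A barely detectable control makes a negative result uninformative.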